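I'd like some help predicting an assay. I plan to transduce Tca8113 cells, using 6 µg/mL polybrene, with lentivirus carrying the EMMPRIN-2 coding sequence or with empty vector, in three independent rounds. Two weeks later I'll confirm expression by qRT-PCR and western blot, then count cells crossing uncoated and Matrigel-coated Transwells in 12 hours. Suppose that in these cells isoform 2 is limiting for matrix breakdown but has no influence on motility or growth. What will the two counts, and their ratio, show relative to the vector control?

An uncoated Transwell requires cells only to crawl through pores, whereas a Matrigel-coated one also requires them to get through a matrix barrier. EMMPRIN promotes that step by inducing matrix metalloproteinases, so dividing the coated count by the uncoated count separates invasion from general motility.

Could other EMMPRIN isoforms account for a difference? Your construct supplies an already spliced isoform 2 coding sequence and does not target the endogenous transcripts. Integration sites vary across each pool, and the empty vector controls for transduction and polybrene. Any secondary change in other isoforms would itself follow from raising isoform 2, so the prediction holds.

With overexpression confirmed, the uncoated count should be about the same as the vector control's, because motility and growth are unchanged. The Matrigel count should be higher, because you have supplied more of the factor limiting matrix breakdown. The coated-to-uncoated ratio should therefore rise by about the same fold as the Matrigel count, and your three rounds will tell you how large that rise is.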